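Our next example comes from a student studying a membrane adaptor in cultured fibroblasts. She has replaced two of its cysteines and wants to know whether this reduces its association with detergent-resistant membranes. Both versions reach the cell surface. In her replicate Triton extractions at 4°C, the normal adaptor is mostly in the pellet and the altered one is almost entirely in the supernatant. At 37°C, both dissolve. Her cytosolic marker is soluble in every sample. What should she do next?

She should quantify the cold extractions she already has and report the difference. Subtract the background from each band, divide pellet by supernatant, and compare the two versions with Welch's t-test, using at least three biological replicates.

Now, some of you will want another temperature, so remember when that helps. Cold extraction can be so forgiving that a weakly held protein pellets just as well as a strongly held one, while warm extraction frees them both. When your samples match at both ends, you look in between, perhaps around 20°C, where the normal protein is only starting to let go.

But look at where her altered adaptor is at 4°C. It has already dissolved. The cold condition separates the two versions, so nothing is being masked, and warming would mainly bring the normal protein down to meet the mutant.

Her controls also argue against aggregation and incomplete lysis. She can conclude that the substitutions reduce detergent resistance. What happens to rafts in an intact fibroblast is a further question, because extraction is only a proxy.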